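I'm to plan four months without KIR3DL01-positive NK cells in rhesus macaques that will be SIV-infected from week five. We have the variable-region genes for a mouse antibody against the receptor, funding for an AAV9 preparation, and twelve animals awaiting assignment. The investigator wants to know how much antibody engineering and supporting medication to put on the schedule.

My instinct is to graft the frameworks and add immunosuppression, but mouse domains needn't defeat expression. An unmodified pair on rhesus IgG1 can deplete this subset for months in SIV-infected animals without those drugs.

I'll use M428L/N434S IgG1, a C9 tag and three miR-142 sites, giving AAV9 intramuscularly at 3 × 10^12 genome copies/kg. Since nobody knows why it's tolerated, three seronegative animals go first, on our infection schedule. I'll track serum antibody, anti-drug antibodies, target counts and tag staining through week 13. If expression plateaus and targets stay absent, I'll dose the rest.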